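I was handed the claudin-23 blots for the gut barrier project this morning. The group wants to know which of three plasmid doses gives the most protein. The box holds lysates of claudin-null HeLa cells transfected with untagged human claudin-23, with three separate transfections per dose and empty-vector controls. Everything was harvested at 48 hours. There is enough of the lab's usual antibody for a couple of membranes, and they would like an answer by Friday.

First I need to decide where to look. That takes care when a claudin is endogenous in an epithelium, where it can assemble with other claudins into complexes that SDS fails to separate. Native claudin-23 in colonic cells can sit around 130 kDa. For those samples, I couldn't borrow the position from a transfected control, and I would need the full lane and knockdowns to assign the band.

But these tubes contain claudin-23 expressed alone in claudin-null HeLa cells, which is the very setting where it runs as a monomer near 32 kDa. The empty-vector lysate already shows me the same cells without the protein. An ordinary blot will answer the question, and knockdowns would add nothing.

Here is what I'll do.

1. I'll measure protein concentrations and prepare equal amounts in reducing sample buffer, treating every tube alike.
2. I'll run a 12% gel with a ladder, the empty-vector controls and all nine transfections, so that the comparison stays on one membrane.
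3. After transfer, I'll record a total protein stain to check the loading.
4. I'll block, probe at our usual antibody dilution, and take several exposures. Saturation is my main concern, since it could make the upper two doses look equal. If the signal is too strong, I'll dilute the lysates and use the second membrane.
5. I'll take the band near 32 kDa that is missing from the empty-vector lanes as claudin-23.
6. I'll subtract local background, divide by each lane's total protein, and compare the mean and spread at each dose.

On Friday I'll send the image, the normalized values and the sample preparation details. I'll recommend the dose with the strongest signal, or the lower dose if the best two are indistinguishable.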